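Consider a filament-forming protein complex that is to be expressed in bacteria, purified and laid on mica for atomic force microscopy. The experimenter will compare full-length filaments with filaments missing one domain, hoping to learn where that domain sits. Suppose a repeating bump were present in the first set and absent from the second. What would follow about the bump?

A height image arises when a tip rides over whatever lies on the surface, regardless of its chemistry. Assuming the rest of the filament is unchanged, we can write:

Volume lost on deletion = domain volume + volume of material held by the domain.

One measurement cannot fix two unknowns. The images therefore establish only that the bump depends on the domain.

Such bumps do occur. In a yeast septin complex purified from E. coli, dots line one side of filaments about every 32 nm in 750 mM KCl, and deleting either of two partners' C-terminal extensions abolishes them while sparing assembly. Their appearance and occasional fusion make lipid the likely material, without identifying it.

The second unknown needs its own measurement. Lipid and detergent are the obvious passengers from a lysate, so extract with chloroform and methanol. Use equal amounts of bumpy and smooth constructs to make them comparable. Run thin-layer chromatography with phospholipid and detergent standards to identify spots and a buffer blank to reveal background.

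A negative result counts only if the assay could have seen enough lipid to make the bumps:

Expected lipid mass ≈ volume per bump × number of bumps in the sample × density.

Take the density as about 1 g/mL, and extract an additional sample spiked with no more than this mass.

Finding lipid or detergent establishes carry-over, while an excess in the bumpy construct only suggests that it makes the bumps. Bound lipid should be removable and replaceable, so try washing immobilized protein with dialyzable CHAPS, removing the detergent, and imaging with and without added lipid. Since this treatment is still experimental, verify that the complex holds together. Disappearance and restoration point to lipid.

Finding neither substance while detecting the spike favours protein and makes washing unnecessary. The experimenter should therefore run the extraction next and name the bump afterwards.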